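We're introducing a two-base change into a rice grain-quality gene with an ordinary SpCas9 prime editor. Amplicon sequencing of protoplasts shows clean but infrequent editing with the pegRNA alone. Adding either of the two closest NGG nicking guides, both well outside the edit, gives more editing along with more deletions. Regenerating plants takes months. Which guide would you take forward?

Possibly neither. Both nick unedited DNA, allowing simultaneous nicks that cause deletions. Search the edited sequence, opposite the pegRNA protospacer strand, for 20-base targets followed by NAG as well as NGG. Keep those where your edit creates the PAM or changes the target, ideally near the PAM. These PE3b guides nick mostly after editing, and SpCas9's weak NAG recognition can suffice. Evidence for NAG is sparse, so test them in replicate protoplast samples. Require better editing than the pegRNA alone, with acceptable indels. Reconsider your current guides only if these fail.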